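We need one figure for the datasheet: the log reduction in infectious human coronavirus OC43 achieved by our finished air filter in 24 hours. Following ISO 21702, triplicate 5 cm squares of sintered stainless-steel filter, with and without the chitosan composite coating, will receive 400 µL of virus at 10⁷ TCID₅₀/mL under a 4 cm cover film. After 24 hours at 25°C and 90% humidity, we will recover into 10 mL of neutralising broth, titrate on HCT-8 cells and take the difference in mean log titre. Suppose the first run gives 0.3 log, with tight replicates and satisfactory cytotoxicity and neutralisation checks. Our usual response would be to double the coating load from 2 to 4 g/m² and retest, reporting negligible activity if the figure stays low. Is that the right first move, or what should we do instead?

Your tight replicates make noise an unlikely explanation, and the cytotoxicity and neutralisation checks argue against trouble in the titration. The input is ample too: 400 µL recovered into 10 mL gives at most 4 × 10⁵ TCID₅₀/mL, leaving several logs to measure. Too little coating remains possible, but doubling it assumes that the uncoated square leaves the virus alone.

That is where I hesitate. ISO 21702 is meant for non-porous surfaces, and sintered steel is porous. Bare filter could wick the inoculum from under the film and trap or inactivate virus over its large internal area, while the coating may change wetting or close pores. Your neutralisation check tests the broth and says nothing about these losses. A difference of 0.3 log could mean that both squares left nearly all the virus infectious, or that both lost several logs.

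Your datasheet also concerns the finished filter, steel included. Subtracting bare filter gives only the coating's extra contribution, so even a perfectly measured 0.3 would not justify calling the product's activity negligible. The absolute titres you already have will give an early hint: if both are near 5.6 log per mL, there is little hidden effect, whereas low titres could reflect ordinary decay, retention or inactivation.

I am confident that doubling the load is the wrong first move, though I cannot say the filter will prove active. Keep 2 g/m² and repeat with an inert, non-porous reference held for the same 24 hours, calculating the finished filter's reduction against that. Measure recovery from each material at time zero and 24 hours, by infectivity and viral RNA, so that virus merely stuck in the pores is not reported as inactivated.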